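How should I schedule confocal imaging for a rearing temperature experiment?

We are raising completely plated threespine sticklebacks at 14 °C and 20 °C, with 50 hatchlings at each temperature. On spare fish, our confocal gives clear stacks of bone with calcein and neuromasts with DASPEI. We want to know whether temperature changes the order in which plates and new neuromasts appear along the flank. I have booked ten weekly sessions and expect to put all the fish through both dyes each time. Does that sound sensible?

Best answer: The usual approach is to restain everyone, as you propose, but repeated DASPEI is reported to label stickleback neuromasts unreliably. A confocal cannot recover a label that never took. New neuromasts would seem late, and if your cold fish develop more slowly, they would reach each stage after more exposures, which could mimic a temperature effect. Each plate's original neuromast also normally disappears from view, so failed staining can look natural.

Give each fish DASPEI only once. Calcein can be repeated weekly for about two months.

1. At each temperature, assign ten fish to a plate series and forty to single sampling.
2. House the ten individually from a week after hatching. Every week, give them 0.2% calcein for 10 minutes, wash twice and image under light anaesthesia. Keep them out of DASPEI.
3. Take four fresh fish per temperature for each session. Stain with calcein, then a day or two later with 0.025% DASPEI for 15 minutes. Rinse, image and retire them. The pair works with FITC and Texas Red filters, but confirm that your confocal channels distinguish them.
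4. Cover everything from 6–7 mm hatchlings to full plating, pacing the sampling by each plate series. Record length, but rank fish by plate count, since size at plate onset varies.
5. Score each segment for a plate, including slivers, and for neuromasts that are absent, midline only or off the midline. Locate that line from plate ridges or neighbouring neuromasts, as it runs above the horizontal myoseptum near the pectoral fin.
6. Cross-tabulate the scores. Expect off-midline neuromasts mostly on plated segments. The sequence is inferred across fish and does not show cause.

The warning is unquantified and laboratories' results are mixed, so it may not apply to you. Check by restaining spare fish throughout your schedule and comparing them with stage-matched siblings stained for the first time.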